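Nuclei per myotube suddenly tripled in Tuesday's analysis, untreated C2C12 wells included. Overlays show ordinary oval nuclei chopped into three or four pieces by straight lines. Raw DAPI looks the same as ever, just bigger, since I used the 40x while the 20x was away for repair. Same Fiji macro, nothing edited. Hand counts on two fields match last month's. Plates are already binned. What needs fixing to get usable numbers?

Your macro's pixel-based settings are almost certainly tuned for 20x. At 40x, nuclei are twice as wide and cover four times the pixel area, so chromatin texture survives smoothing and watershed splits the ragged masks. Your saved images should be fine.

1. Downscale copies by 0.5 in both dimensions with averaging, assuming unchanged camera binning, and rerun. Check the calibration if any filters use microns.
2. Alternatively, double the blur sigma and background subtraction radius, and quadruple pixel area limits.
3. If splitting persists, add Fill Holes before Watershed, or try StarDist on the downscaled images.
4. Check against your two hand counts and a few treated fields, then batch everything with identical settings.

The smaller 40x fields clip more myotubes, so compare whole ones or use Tuesday's own controls.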